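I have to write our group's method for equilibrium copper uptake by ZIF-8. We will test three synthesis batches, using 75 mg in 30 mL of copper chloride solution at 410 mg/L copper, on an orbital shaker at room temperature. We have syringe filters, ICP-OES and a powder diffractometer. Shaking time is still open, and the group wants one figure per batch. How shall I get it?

Picking a shaking time would be easy for an inert solid, where stopping too soon merely gives a low answer. This solid may react with its surroundings, which means two clocks are running: one for binding and one for conversion of the binder. If the second is slower and its product holds less, uptake goes up and then comes down.

So copper could nearly vanish from my tubes in the first 20 minutes, while the ZIF-8 has yet to finish changing. Similar readings at 20 and 30 minutes might look like a plateau when they only straddle a peak, and I would write an overestimate into every future test.

ZIF-8 can give back roughly a fifth to a quarter of the copper that it holds at half an hour, however well batches agree. The suggested cause is weak binding plus framework collapse. Results elsewhere are mixed, so the method must measure the drop instead of applying a correction.

For each batch I'll filter separate tubes at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours, and plot concentration first. Uptake is q = (C₀ − Cₜ)V/m, the fall in concentration times volume over initial sorbent mass. The group's figure will come from successive late points that match within error. Beside it I'll record any transient peak, and whether the recovered solid still diffracts as ZIF-8.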